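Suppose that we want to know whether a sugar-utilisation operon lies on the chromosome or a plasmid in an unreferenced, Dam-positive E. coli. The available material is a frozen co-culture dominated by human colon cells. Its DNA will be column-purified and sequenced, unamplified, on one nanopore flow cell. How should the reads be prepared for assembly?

Simply removing recognisable human reads would leave a pool whose members had never been positively identified. Such totals include other contributors and overstate the intended one. Total sulfur on a thiol-treated chitosan film, for example, can include much that is attached to the gold beneath. Here the extra contribution comes from unaligned human repeats. Assembling the whole pool can invent plasmids and entangle a real one with the chromosome, obscuring the operon's location.

Reads should therefore both fail host alignment and carry Dam 6-methyladenine, which is recognisable without a bacterial reference. Basecall for this modification and preserve its tags. A reasonable, though unvalidated, threshold is three or more confident Dam sites with at least half methylated. Assemble the qualifying reads, and confirm that the graph separates chromosome from plasmids before placing the operon.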